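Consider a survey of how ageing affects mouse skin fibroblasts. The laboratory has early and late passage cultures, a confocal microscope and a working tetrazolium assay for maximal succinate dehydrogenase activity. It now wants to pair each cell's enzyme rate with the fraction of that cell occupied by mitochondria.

Most people would stain with MitoTracker Green, wash, image and assay. Yet just 200 nM for 15 minutes can lower the enzyme rate, despite thorough washing and an artificial electron carrier. Instead, transduce with matrix-targeted GFP for 24 hours, then image and assay the same cells. This label appears to spare activity. Use it at every passage, since it gives higher volume fractions than MitoTracker Red. Support for this choice is narrow and comes from human airway muscle, so check that 20–30 labelled, imaged fibroblasts match a similar number of unlabelled ones in activity.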